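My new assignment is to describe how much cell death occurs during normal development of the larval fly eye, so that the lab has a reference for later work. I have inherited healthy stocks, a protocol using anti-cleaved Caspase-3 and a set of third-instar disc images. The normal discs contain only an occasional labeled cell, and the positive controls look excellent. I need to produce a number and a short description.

I should stain our normal discs for cleaved Dcp-1 before describing death as low. Caspase-3 can underdetect ordinary apoptosis, and a control with induced death can stain beautifully regardless. Dcp-1 may pick out overlooked progenitors just in front of the morphogenetic furrow. That pattern has limited support and does not appear in every lab, so I must see what our discs do.

I will start the Asp216 antibody at 1:200, keeping Caspase-3 on separate sibling discs because both are rabbit antibodies. Phalloidin will show me the furrow. On maximum projections of confocal stacks, my number will be positive pixels divided by all pixels in the eye field anterior to the furrow, with one threshold and constant imaging settings. Including the rest of the disc would dilute it.

Any real apoptotic signal should nearly vanish when I knock down *reaper*, *hid* and *grim* together in progenitors. My description will give the marker, location and index. Should both stains stay blank, I can say that I detected little apoptosis, though I cannot say none occurs.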